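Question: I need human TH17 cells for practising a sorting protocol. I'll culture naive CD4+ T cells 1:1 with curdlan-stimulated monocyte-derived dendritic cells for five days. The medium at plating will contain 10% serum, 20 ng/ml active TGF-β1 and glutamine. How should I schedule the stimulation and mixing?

Best answer: Scheduling matters when responders depend on something that their partners are slow to provide, because they may differentiate before it comes. Curdlan-stimulated dendritic cells take many hours to activate TGF-β. That gap is probably why T cells added at 3 h give mostly IFN-γ-producing TH17 cells, while those added at 48 h don't.

For that to operate, however, the T cells must spend their first hours without active TGF-β. Yours have it from plating, so there is no gap to wait out. Use a convenient same-day schedule: stimulate for about 3 h, add the T cells in your medium, and restimulate on day five. Describe the product as TH17 cells generated with 3 h priming and added TGF-β1.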